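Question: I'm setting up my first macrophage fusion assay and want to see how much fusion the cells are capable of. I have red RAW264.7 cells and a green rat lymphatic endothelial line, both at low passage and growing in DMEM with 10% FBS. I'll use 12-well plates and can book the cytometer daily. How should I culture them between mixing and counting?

Best answer: People usually fret about priming the macrophages, but yours are RAW264.7, which fuse without added stimulants.

Think instead about whether conditions chosen to keep stocks happy can reveal everything they do. Behaviour under duress often cannot be seen at rest. There are genetically rescued mutant mice that seem perfectly well until a normally sublethal stress kills them, probably because their replacement protein suffices only for undemanding times.

Your growth medium is that resting state, though what it hides is an ability rather than a frailty. Leave the cells in it and you'll get under 2% double-positives, and think that they hardly fuse. Taking serum away, which may imitate tissue stress, raises that to something like 30%.

Seed 20,000 macrophages with 50,000 endothelial cells per well in 1 mL of DMEM with 5% FBS. Next morning, wash three times and switch to serum-free, low-glucose DMEM with 1% BSA for five days. Keep a 10% FBS control. Count double-positives as a share of live, single green cells, and check under the microscope that they are multinucleate hybrids and not macrophages holding debris.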